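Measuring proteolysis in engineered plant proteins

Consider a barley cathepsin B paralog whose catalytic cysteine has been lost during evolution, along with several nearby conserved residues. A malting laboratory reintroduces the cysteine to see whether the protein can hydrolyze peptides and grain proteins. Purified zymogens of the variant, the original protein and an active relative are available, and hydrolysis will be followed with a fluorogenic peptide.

The deciding comparison is between the variant and its identically handled parent. The familiar requirement for complete E-64 inhibition is unsafe, because a repaired paralog can regain catalysis without regaining ordinary inhibitor binding or probe labeling.

Timing comes first, since the mature enzyme may destroy itself within minutes. Run a closely spaced activation series on immobilized pepsin at pH 4 and room temperature. Stop each sample with 10 µM pepstatin A, remove the resin and assay without delay. Begin with 70 nM enzyme, 25 µM Z-Phe-Arg-AMC and 2 mM DTT in 200 µL citrate-phosphate buffer. Use initial slopes and scan pH. Include substrate blanks, zymogen, a pepsin-only mock and the active relative.

Rescue means reproducible hydrolysis that increases with maturation and enzyme amount, with parent and mock at background. Confirm it on grain protein in the presence of pepstatin. A parent that has vanished from the gel is uninformative, while a similarly active parent suggests contamination.

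These precautions rest on limited evidence. An inhibitor titration will show whether this particular variant is resistant or fully sensitive.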